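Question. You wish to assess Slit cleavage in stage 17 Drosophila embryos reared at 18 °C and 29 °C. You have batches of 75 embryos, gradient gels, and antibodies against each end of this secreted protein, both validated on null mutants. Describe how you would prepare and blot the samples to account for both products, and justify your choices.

Model answer. Antibody specificity needs little discussion, given the validation on nulls. The harder requirement is to recover several pieces of an extracellular protein from solid tissue. Pieces can differ in what they cling to, so keeping only the soluble fraction may alter their proportions. Here, losing the C-terminal product while extracting intact Slit would suggest too little cleavage, or rapid degradation.

Its absence alone cannot measure processing. Findings conflict between laboratories, for no established reason: it can be evident at about 80 kDa without collagenase, or scarce until collagenase uncovers it at about 40 kDa. Recovery must be checked locally.

I would first examine ordinary lysate at both sizes and for the 150 kDa N-terminal product. If the C-terminal product were missing, I would extract the pellet in hot SDS. I would also dissociate a batch in 500 µL of M3 medium with about six loose Dounce strokes, spin, and blot the medium. Washed cells in 20 µL of PBS would receive 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, alongside an enzyme-free sample. I would blot supernatants and pellets, taking a digestion-dependent band as consistent with matrix retention, without proving it.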